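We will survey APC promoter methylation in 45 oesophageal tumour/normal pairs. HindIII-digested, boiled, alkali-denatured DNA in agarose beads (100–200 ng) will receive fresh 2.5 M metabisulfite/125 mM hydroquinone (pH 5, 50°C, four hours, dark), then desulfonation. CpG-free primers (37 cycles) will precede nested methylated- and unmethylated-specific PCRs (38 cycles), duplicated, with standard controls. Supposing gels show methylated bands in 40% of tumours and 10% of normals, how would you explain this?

Let's follow an APC molecule from tissue to gel. We start with roughly 15,000–30,000 diploid genomes, some from stroma and leukocytes, so even methylated tumours should give unmethylated bands. Digestion, boiling and alkali separate the strands, and agarose holds them apart. Bisulfite then sulfonates and deaminates unmethylated cytosines, largely sparing methylated ones, and desulfonation leaves uracil. Some molecules break or wash out, but plenty should survive.

Could four hours leave enough cytosine to mimic methylation? Our 2.5 M metabisulfite supplies nominally 5 M bisulfite, and with immobilised single strands, conversion should be nearly complete. Scattered misses will rarely do, because a false template needs several retained cytosines under the methylation-specific primers. We would need whole unconverted stretches, which the beads suppress and conversion-specific outer primers select against. Both tissues also get the same chemistry, so failure is a poor explanation for a fourfold difference. Sequencing a few products for residual non-CpG cytosines would confirm this.

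Next we amplify for 75 cycles in total, and what gets left behind is quantity. A small methylated minority can give a strong band. Carryover could too, but clean blanks and concordant duplicates would make that unlikely.

So we read this as real, tumour-associated APC promoter methylation, detectable in about 18 tumours and four or five normals. The positive normals plausibly reflect field or age-related methylation, or admixed tumour or Barrett's cells, so we check their histology and paired tumours. These percentages count positive specimens, and establishing the methylated allele fraction or silencing would take quantitative and expression assays.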